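**Handout: What an error bar leaves out**

A step performed only once contributes no visible scatter, however much it influences the answer.

When long DNA repeats are sized by PCR, peaks shift between reactions, possibly because few long molecules get copied. Running one reaction's product through the analyser again simply reproduces its chance bumps. Only fresh reactions show which peaks recur. To see a step's uncertainty, you must let that step vary.

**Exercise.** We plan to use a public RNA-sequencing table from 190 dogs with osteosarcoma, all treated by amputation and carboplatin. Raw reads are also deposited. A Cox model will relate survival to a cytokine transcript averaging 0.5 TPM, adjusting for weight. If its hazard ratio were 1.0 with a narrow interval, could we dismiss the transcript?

**Solution.** The table, like the single PCR product, is one rendering of scarce material, and the interval takes it as given. For a weak gene in human TCGA tumours, standard quantifications can correlate at only about 0.4 and support different survival conclusions. In dogs this is a suspicion, but we might discard a marker that another pipeline would support. The shift could go either way.

Unlike repeating a PCR, rerunning the same software tests nothing. Obtain a second quantification from a different pipeline, designating the primary one before examining survival. In the same dogs, measure correlation and agreement about the median. Standardise both sources, fit identical Cox models, and report both hazard ratios per standard deviation. Two narrow intervals around 1 would argue against a sizeable association, whereas conflicting conclusions should be reported as processing-sensitive.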